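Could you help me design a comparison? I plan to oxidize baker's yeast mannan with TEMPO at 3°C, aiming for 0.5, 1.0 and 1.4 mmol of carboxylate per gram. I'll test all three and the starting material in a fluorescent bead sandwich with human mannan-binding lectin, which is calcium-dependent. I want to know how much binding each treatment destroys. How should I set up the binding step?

Your samples will differ in charge, yet the easy course is to run them all in one inherited recipe. Unlike candidates often peak under different conditions, so a single recipe favours whichever it happens to suit. People producing protein in medaka eggs meet this too: plasmids that look equal at the traditional injection site give very different yields in the yolk.

For you, the tradition is 5 mM calcium, and it favours the starting material. You would count as destroyed some binding that is recoverable. This lectin's signal with carboxylated mannan rises at 30 mM and above, without catching up, while its signal with native mannan is unchanged. That happens even though 5 mM already dwarfs the carboxylate present. Local calcium association, screening or a change of shape may be responsible.

Make twofold dilutions of all four polymers from 100 ng/mL, continuing well below 3 ng/mL for the native one. Run them at 5, 30 and 100 mM calcium, unchanged through washing and detection. For each derivative, calculate how many times more polymer it takes to match an unsaturated native signal. Quote that figure where extra calcium stops lowering it, alongside the full series.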